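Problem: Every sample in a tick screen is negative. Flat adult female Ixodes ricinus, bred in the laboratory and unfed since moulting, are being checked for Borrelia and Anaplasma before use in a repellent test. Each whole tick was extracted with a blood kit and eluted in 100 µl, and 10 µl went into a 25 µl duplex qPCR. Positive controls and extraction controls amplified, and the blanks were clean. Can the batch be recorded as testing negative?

Yes. Record both targets as not detected, and keep using 10 µl.

Negatives at this volume deserve suspicion when the ticks were removed from animals. Such extracts can inhibit qPCR even if the tick was flat and a blood kit was used. Some lose one or both targets completely while the rest give normal Cq values. For that material, you would use about 2 µl per 25 µl reaction and validate it by counting spike failures for each target in 40–50 negative extracts.

Your females, however, are laboratory-bred and unfed. The problem appears to follow attachment to a host, and unfed colony ticks can be expected to amplify normally at 10 µl. Reducing the volume would only leave you with a fifth as much template and a poorer chance of finding a light infection.

Reports on tick inhibition differ between laboratories, so keep reading your usual controls on each run. If you change chemistry, a spiked colony extract beside a spike-only well offers a simple check. Nothing here calls for repeating this batch.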